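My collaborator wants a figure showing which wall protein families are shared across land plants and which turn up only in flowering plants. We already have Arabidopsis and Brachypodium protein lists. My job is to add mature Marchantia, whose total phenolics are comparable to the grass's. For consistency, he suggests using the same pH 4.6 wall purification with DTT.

Any gap in my liverwort list could be read as evolution, so I must protect those proteins. Despite the comparable phenolics, Marchantia can brown heavily with DTT alone, hampering identification, and gel filtration leaves the color in the sample. Before disrupting anything, I'll combine 10 mM TCEP, which stays reducing in acid, with 20 mM DTT and PVPP, then retitrate to pH 4.6. The other species need no change. Better coverage is unproven, so I'll verify pale extracts and consistent bands, and label missing families as undetected.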